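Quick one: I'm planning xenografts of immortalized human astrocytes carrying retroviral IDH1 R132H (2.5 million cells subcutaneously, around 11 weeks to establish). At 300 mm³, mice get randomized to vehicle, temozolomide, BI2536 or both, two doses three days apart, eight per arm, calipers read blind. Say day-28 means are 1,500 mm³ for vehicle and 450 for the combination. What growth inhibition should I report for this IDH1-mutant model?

Before doing the arithmetic, I want to check that these tumours will still be IDH1-mutant after eleven weeks. Efficient 2-hydroxyglutarate production benefits from both mutant and wild-type enzyme, and patient-derived cultures can lose either allele. Here, though, the mutant is an integrated retroviral transgene in cells with their own wild-type copies, and it is what helps these immortalized astrocytes form tumours. Some silencing is possible, but nonexpressing cells would have to take over most tumours to invalidate the label. I see no strong pressure for that, and R132H staining or 2-hydroxyglutarate measurement at harvest would document it.

Next I wonder what the injections do besides deliver cells and drugs. Any matrix used at implantation should contribute little after eleven weeks. Temozolomide is often dissolved with DMSO and BI2536 in dilute acid, which can irritate, but matched vehicles given away from the tumour should not appreciably alter its size. The drugs could also cause weight loss and slow growth indirectly, but two early doses are unlikely to produce the sustained wasting needed to explain a threefold difference at day 28.

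Then there are the calipers, which include skin and can compress soft tissue. That might shift volumes by roughly tens of cubic millimetres, mostly in the same direction across arms, against a gap of 1,050 mm³.

So I would calculate from the shared 300 mm³ starting volume. Vehicle tumours gained 1,200 mm³ and combination tumours gained 150, giving 100 × (1 − 150/1,200) = 87.5%. I would report about 88% baseline-corrected growth inhibition at day 28, stating the formula and using each arm's actual starting mean. The uncorrected endpoint comparison is 70% inhibition, or a treated-to-control ratio of 30%. This is strongly slowed growth, with no net regression at day 28.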